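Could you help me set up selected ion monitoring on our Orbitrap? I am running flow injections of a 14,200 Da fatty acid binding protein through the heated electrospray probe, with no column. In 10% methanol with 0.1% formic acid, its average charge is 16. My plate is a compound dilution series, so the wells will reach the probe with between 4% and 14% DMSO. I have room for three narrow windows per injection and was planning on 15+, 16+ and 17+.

Choose those windows at the DMSO levels you will actually spray. Because DMSO evaporates slowly, people expect it to raise charge, but at roughly 5–15% it can lower charge, even in an acid-unfolded protein. Your planned windows could end up on the fading edge of the envelope. The evidence is narrow and labs disagree, so confirm the shift on your own instrument.

1. Make a first estimate. For wells at 10–14% DMSO, multiply 16 by 0.85–0.9. That gives about 14, so provisionally use 13+ to 15+.

2. Fix your source settings and record the full envelope without DMSO. Then infuse a control in the exact well solvent, starting with 14% DMSO.

3. Cover the range between. Merge a constant protein flow with a DMSO-containing stream and a diluent stream, changing their ratio while holding total flow constant. About forty one-second steps can suffice if your scan rate keeps up. Correct for dilution and transit delay when assigning concentrations to spectra. Flush between runs, since DMSO lingers in tubing.

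4. At each concentration, calculate average charge as Σ(zI)/ΣI, where I is the intensity at charge z. Select the three adjacent states with the greatest summed intensity, because the mean and tallest peak can differ. If the best trio changes across the plate, assign windows by well, or bring every well to the same DMSO level.

5. Convert with m/z = M/z + 1.007, using the average mass without any ligand released by acid. Your provisional 13+, 14+ and 15+ windows fall at 1093.3, 1015.3 and 947.7.

6. Confirm that the tallest peak is inside each selection and that moving one charge either way does not increase the sum.

7. Finally, rerun the DMSO-free control. If its envelope has not returned to its original position, suspect carryover and flush again.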